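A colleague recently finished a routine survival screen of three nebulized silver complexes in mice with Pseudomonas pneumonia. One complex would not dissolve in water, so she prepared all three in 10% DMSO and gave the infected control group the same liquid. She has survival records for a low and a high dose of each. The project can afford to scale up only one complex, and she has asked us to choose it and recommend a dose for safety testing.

A winner picked straight from these records could be the wrong complex at too low a dose. Inhaled DMSO appears able to wipe out most or all of a soluble silver complex's high-dose protection, reversing its dose response. Her control measures only what the solvent does alone, so subtracting it cannot repair this.

Our review recommends a further run before scale-up. She should give the two soluble complexes in water, keep the third in the least DMSO that dissolves its top dose, and include a concurrent infected sham for each liquid. The soluble pair should also be given in that DMSO vehicle as bridging arms, ideally at both doses and certainly at the higher one.

She should subtract the matching sham's survival from each arm, then estimate DMSO benefit minus water benefit at each dose, with a confidence interval. If vehicle matters, she can rank the soluble pair in water, but can compare the third only as a formulation. Existing evidence is too sparse to supply a correction factor for her original records.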